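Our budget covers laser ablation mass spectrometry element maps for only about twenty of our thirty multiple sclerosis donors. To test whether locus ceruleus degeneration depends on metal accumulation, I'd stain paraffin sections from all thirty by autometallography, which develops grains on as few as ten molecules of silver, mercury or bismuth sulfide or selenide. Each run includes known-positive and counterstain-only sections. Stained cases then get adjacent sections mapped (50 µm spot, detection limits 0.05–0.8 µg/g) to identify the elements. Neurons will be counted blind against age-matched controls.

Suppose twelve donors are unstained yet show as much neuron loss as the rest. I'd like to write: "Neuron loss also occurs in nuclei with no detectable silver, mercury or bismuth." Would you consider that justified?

The sentence requires both that the twelve donors have lost neurons and that the three elements were adequately sought in their tissue. Blind counts against age-matched controls address the first requirement. For the second, known-positive sections exclude a failed staining run, while counterstain-only sections help distinguish grains from neuromelanin.

Sensitivity appears ample, since ten molecules can seed a grain. However, that figure applies to sulfide and selenide clusters. Metal in other forms, such as methylmercury or protein-bound ions, need not develop grains. A positive control containing reactive clusters cannot reveal this gap.

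Mass spectrometry detects the elements largely regardless of chemical form, so an unstained section could still contain metal well above 0.05–0.8 µg/g. Yet only stained cases are to be mapped. The eighteen positive donors would therefore receive an elemental measurement, while the twelve on whom the sentence rests would receive none. The groups might differ in how they store metal rather than in how much they contain. Because binding as sulfide or selenide can detoxify metals, the missed forms could also be relevant to injury.

The budget can accommodate this. Twenty maps cover all twelve unstained donors, with eight stained donors left to confirm that mapping detects known deposits. Even then, the result describes what remains in processed tissue, since paraffin processing or the clearance of dead neurons may have removed metal.

The sentence is therefore not justified by the planned design. Map the twelve unstained donors and eight stained ones, and, for those negative by both methods, report: "Neuron loss also occurred in nuclei whose paraffin sections showed no autometallographic staining and no silver, mercury or bismuth above the stated mapping limits."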